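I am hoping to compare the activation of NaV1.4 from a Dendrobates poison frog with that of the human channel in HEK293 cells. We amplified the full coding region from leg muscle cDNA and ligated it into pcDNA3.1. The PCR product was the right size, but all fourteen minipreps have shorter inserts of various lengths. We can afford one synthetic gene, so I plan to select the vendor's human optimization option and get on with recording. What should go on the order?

Order a sequence that you have made as different from the frog DNA as possible without changing any amino acid. Your inserts appear to be rearranging in E. coli, and poison frog NaV1.4 can keep doing so after standard optimization, which aims at expression. The default could waste your only synthesis.

1. Sequence the cDNA PCR product directly to get a trustworthy reference.
2. Give each residue the synonymous codon least like the native one.
3. Clear any new repeats, promoter-like motifs, GC extremes and rare-codon runs.
4. Divide matching bases by coding length, favor the design with the lowest practical identity, and verify its translation.
5. Tell the vendor to switch automatic optimization off.

Experience with this approach is narrow, and nobody has established how much divergence is enough. Regrow the plasmid to test its stability, and digest and fully sequence each batch you transfect. Include mock-transfected cells when recording. Even an intact frog construct may give several times less current than the human channel.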